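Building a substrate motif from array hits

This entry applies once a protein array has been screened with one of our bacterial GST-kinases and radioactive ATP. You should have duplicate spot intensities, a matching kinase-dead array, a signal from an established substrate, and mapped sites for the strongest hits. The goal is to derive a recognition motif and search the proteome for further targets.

A motif built straight from these hits could describe the fusion preparation's preferences and pass them into every prediction. GST-kinase preparations can accept substrates that the untagged enzyme does not, while acting normally on established ones. Duplicates repeat that behaviour, and a dead mutant loses genuine and tag-enabled activity together.

1. Make untagged enzyme before aligning any sites. Digest half of one preparation, remove the released GST and protease, and take the other half through the same handling without protease. Confirm cleavage and integrity by gel staining. This pair provides the decisive comparison.
2. Prepare a His- or FLAG-tagged version, ideally also from another host, to have enzyme that never carried GST.
3. Retest the hits intended for the motif with every form, always beside the established substrate. Keep molarities, incubation times and exposures equal, and titrate the enzyme so that saturation cannot conceal differences.
4. Calculate R = (hit signal − background) / (established substrate signal − background) for each form. Dividing corrects for activity lost in handling.
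5. Keep hits whose R is similar across forms and which the dead mutant leaves unlabelled. Exclude those that vanish on cleavage while the established substrate stays labelled. If that signal also vanishes, suspect damage and repeat the preparation.
6. Test retained proteins in their native form, and titrate any kinase already known to modify the same sites. This reveals inaccessible sites and comparatively feeble reactions.
7. Build the motif from the retained sites. If retesting is impossible, label it as a motif of the GST-fusion preparation, with tag independence untested.

The evidence for this effect is narrow and its cause is unknown, so let the retest show whether any of your hits are affected. An excluded hit may still be modified below the detection limit, and all predicted targets need testing in cells.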